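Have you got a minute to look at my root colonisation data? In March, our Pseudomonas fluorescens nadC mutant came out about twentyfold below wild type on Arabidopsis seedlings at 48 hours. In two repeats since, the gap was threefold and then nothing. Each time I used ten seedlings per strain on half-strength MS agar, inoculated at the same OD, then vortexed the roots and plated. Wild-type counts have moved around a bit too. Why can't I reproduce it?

My best bet is that the mutant is getting variable amounts of NAD precursors. A nadC mutant can salvage nicotinate and needs very little, so small differences between runs can erase the phenotype. I'd consider these causes, in order:

1. The plates may contain nicotinic acid. MS with vitamins does, so check whether the product or batch changed after March. Use basal salts, one lot of purified agar and no sucrose.

2. The inoculum may carry reserves. Cells from rich medium may manage several divisions, which is enough if you inoculate heavily. Washing leaves internal NAD intact, so grow both strains to the same phase in minimal medium with nicotinate titrated to limit the mutant's yield without reducing viability, then wash twice. Apply about 1,000 to 10,000 CFU per seedling, and plate the inoculum to check.

3. The roots may supply different amounts. Exudation changes with age and damage, so standardise seedling age, lighting and handling.

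4. Recovery may be uneven, as your wild-type counts suggest. Homogenise the roots, normalise to length or weight, and count on LB or King's B.

The quickest check is to spot washed dilutions of both strains, fresh from the freezer, on your MS agar plus glucose, with and without 10 µM nicotinate. Include a defined minimal agar. Mutant growth on unsupplemented MS but not minimal agar implicates the plates, while growth only in the densest spots suggests carryover. If it grows everywhere, check the stock by PCR and reisolate it.

Then run three independent experiments, keeping ten seedlings per strain and time point across several plates, and sampling at 2, 48 and 96 hours. Include a nicotinate treatment, which should close the gap, and analyse log counts with experiment as a block. To test whether reserves matter, also try inocula grown with ample nicotinate, where a smaller gap would suggest carryover.

If it stays noisy, try a 1:1 competition with marked strains, which cancels recovery differences, although cross-feeding can mask a defect. If the gap stays absent with a depleted inoculum under these tighter conditions, the roots probably supply enough precursor.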